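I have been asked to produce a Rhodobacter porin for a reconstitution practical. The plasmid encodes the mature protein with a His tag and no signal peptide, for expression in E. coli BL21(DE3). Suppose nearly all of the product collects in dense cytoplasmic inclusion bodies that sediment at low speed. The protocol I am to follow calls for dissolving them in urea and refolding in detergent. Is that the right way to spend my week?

An insoluble porin makes me pause, because insolubility can mislead. Campylobacter MOMP exported to the E. coli outer membrane won't dissolve in several detergents after sarkosyl, yet comes out much better when total membranes are extracted directly. With an exported porin and a sarkosyl pellet, I would try that before resorting to urea.

This construct, though, has no signal peptide. The protein stays in the cytoplasm and never reaches the outer membrane, so there is no membrane-inserted pool for Elugent to recover. The inclusion bodies are the intended starting material.

I will lyse the cells, collect the inclusion bodies at low speed and wash them to remove membrane contaminants. Next I will dissolve them in 8 M urea, spin out the debris and dilute the protein into the protocol's detergent-containing refolding buffer. Gel filtration will separate the refolded protein from aggregates, and I will confirm channel activity before the practical. The protocol fits the construct, so I am going ahead with denaturation and refolding.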